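When you couple a peptide antigen or adjuvant to a targeting antibody, it is natural to expect the antibody to decide which cells bind the conjugate. Instead, the cargo can bind cells itself, even on ice. Bare anti-DEC205 mainly stains CD8α+ dendritic cells from C57BL/6 spleen. Coupled through sulfo-SMCC to the biotinylated minimal class I ovalbumin epitope, OVA257–264, it also stains CD8α− cells, although CD8α+ cells stay brighter. The isotype conjugate stains both subsets weakly, and excess anti-DEC205 only partly blocks the targeted conjugate. The peptide itself mediates this DEC205-independent binding, and its binding partner isn't established.

Coupled phosphorothioate CpG 1668 adds a separate binding route. With CpG attached, targeted and isotype conjugates stain both subsets almost identically.

To avoid the peptide effect, genetically fuse full-length antigen to the antibody, or couple a longer peptide, such as a 36-residue one containing both OVA257–264 and OVA323–339. Either change removes the off-target staining and makes receptor blockade complete, so start there in similar systems. The fusion, built on an antibody lacking Fc receptor binding, also delivers antigen selectively in vivo, whereas the longer peptide's benefit is established only for binding in vitro. Attaching CpG to the fusion brings off-target binding back.

The peptide effect is known for this one epitope and isn't an established property of minimal epitopes generally. Chemical coupling remains reasonable for cargo that adds no binding, but check before assuming selectivity with human cells or other haplotypes, receptors, linkers or oligonucleotide backbones.

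Stain receptor-high and receptor-low cells on ice at a subsaturating dose (30 nM works for anti-DEC205 conjugates), comparing bare antibody, the conjugate and an isotype carrying the same cargo. To separate the routes, add 100 µg/ml unlabelled antibody, 15 µM free unmodified peptide or 5 µM non-stimulatory phosphorothioate oligonucleotide 15 minutes beforehand. Once CpG is attached, single competitors block partly or not at all, so a failed block doesn't exclude a route.

The loss of selectivity extends in vivo. After footpad injection, minimal-epitope conjugates without CpG and fusions with CpG attached reach both subsets in the draining lymph node regardless of antibody specificity. However, neither staining nor uptake reliably predicts cytotoxic T-cell priming. With both minimal epitope and CpG attached, the isotype primes better than the targeted conjugate. Yet targeting still improves priming by the CpG-coupled fusion, and by the minimal-epitope conjugate given with soluble CpG. Before crediting a response to targeting, or discarding a conjugate for its staining, compare it in vivo with an isotype carrying the same cargo.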